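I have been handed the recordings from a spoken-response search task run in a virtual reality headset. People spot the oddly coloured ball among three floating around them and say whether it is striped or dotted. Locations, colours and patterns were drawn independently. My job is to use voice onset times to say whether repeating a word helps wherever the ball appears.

The natural first move is to compare each utterance with the last. But finding nothing at changed locations would settle little, because words from two or more trials earlier might still help there. That possibility is only lightly supported, so I need my own estimate.

I will model eight lags together, crossing word repetition with location and adjusting for colour, then test changed-location benefits separately for lag one and lags two to eight. I will also compare AIC for decaying histories that transfer everywhere, nowhere else, or progressively less with distance.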